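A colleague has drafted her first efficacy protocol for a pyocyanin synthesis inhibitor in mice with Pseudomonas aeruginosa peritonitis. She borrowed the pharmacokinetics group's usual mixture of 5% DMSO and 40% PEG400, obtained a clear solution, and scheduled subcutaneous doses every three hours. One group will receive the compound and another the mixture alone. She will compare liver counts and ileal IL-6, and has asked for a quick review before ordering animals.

The formulation should change before she orders. A mixture that suits pharmacokinetics can treat an infection. PEG400 prevents P. aeruginosa growth at around 35%, DMSO slows it at 5%, and together they can reduce organ counts and inflammation even from under distant skin. Both groups might improve, making a useful inhibitor look ineffective. Her matched control cannot recover that hidden effect, and with no saline group she would not notice the problem.

She should select for biological inactivity first, starting with dry compound in 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water. After checking pH and tonicity, she should sterile-filter the clear solution and assay its strength and stability. Next come nutrient-matched growth curves with and without the vehicle.

The deciding step is a pilot of vehicle against equal-volume saline in infected mice, with her three-hourly dosing and both readouts. The animal evidence comes from a different model, and the replacement needs testing too. She should continue only if any shift is minor beside the benefit she expects, and carry both controls forward.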